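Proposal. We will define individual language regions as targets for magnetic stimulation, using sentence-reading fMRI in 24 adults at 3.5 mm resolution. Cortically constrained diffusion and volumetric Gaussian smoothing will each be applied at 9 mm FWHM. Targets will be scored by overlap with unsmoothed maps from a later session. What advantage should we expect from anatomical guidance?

Review. The proposal treats one score as evidence of one virtue, although something else that differs between the arms could raise it. Such scores reward whichever arm has more of that something. In reward-learning tasks, clinging to an old favourite after the payoffs reverse gets counted as exploration, so stronger habit passes for curiosity.

Here, gentler smoothing could pass for better targeting. With voxels this close to cortical thickness, cutting connections at the surfaces leaves diffusion far fewer voxels to average at the same FWHM. I expect it to win if overlap falls with smoothing, even should anatomy contribute nothing.

Please add an unsmoothed arm and a noise-matched Gaussian. To set the latter, smooth repeated unit-variance white noise on each subject's graph, then reduce the Gaussian's width until median gray matter output variance agrees. Check residual variance in the real runs, since the match is approximate. Attribute to anatomy only the lead that remains. If neither method beats no smoothing, report that the winner degraded agreement less.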